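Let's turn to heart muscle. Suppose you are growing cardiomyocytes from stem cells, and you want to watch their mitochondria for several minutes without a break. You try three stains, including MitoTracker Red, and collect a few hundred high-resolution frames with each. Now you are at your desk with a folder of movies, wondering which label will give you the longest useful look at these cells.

Each pixel in those movies records light from whatever dye happens to be there. Initially, that dye sits mostly in mitochondria. Then the illumination harms them, and some dye can relocate to the endoplasmic reticulum, still shining. Average over the cell and you count it all. Your trace might even go up, and a poor label can beat a good one. Subtracting background won't help, because the stray dye is inside the cell.

So what do you do? Begin with matched illumination and starting brightness. If your software rescales frames, go back to averaged raw images. Trace each cell once, and pick a blank area nearby.

Now comes the part to remember. Find the mitochondria again in every frame. Gently smooth a copy and recompute an automatic threshold each time, by the same rule for every stain. Why each time? They wander, and they dim, and a frozen threshold keeps only the bright survivors. Check early, halfway and late that you have faint mitochondria and no reticulum. Otherwise, cut the analysis short or segment a separate mitochondrial marker.

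Return to the untouched pixels for four averages. M is mitochondria, C is the cell, B is blank, and O is cytoplasm outside a slightly widened mask. Plot M minus B, divided by its first-frame value. Do likewise for C on the same axes. Note when each falls to 0.8 and where it finishes. If they agree and the label stays put, the cell average will do.

Next, divide O minus B by M minus B. If that climbs, suspect relocation, and test it with line profiles against a reticulum marker. Then score damage by timing when mitochondrial full width at half maximum reaches 1.25 times its original size.

These masks and ratios aren't established standards, and timings depend on your cells, so vary the threshold a little and see whether the order holds. Finally, your curve blends bleaching, leakage and swelling. For pure photochemistry, immobilize the dye.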